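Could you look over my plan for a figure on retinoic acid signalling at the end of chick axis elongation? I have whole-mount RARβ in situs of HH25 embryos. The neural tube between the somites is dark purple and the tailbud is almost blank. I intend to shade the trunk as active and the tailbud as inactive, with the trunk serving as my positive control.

Hold off on shading the tailbud. RARβ stains weakly there despite active retinoic acid signalling, and your dark trunk shows only that the probe works. Hybridise siblings for Crabp2, a target with different response elements (DR1/DR2 rather than DR5) that reveals this activity. Then test it in the tailbud itself. Culture HH19-22 tailbuds for 24 hours with RAR and RXR antagonists (5 µM) or vehicle, and develop the stains together. If Crabp2 fades in most treated explants, draw the tailbud from Crabp2, keeping RARβ for the trunk neural tube.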